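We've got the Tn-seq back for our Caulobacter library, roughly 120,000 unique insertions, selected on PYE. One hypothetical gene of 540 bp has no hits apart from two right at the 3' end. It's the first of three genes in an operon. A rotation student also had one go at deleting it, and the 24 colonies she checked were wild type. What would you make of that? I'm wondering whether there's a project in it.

It's a good candidate essential gene and worth a rotation, but I'd rule out polarity before promising more. At your density you'd expect about 16 insertions, and tolerating hits only at the 3' end is typical of essentials. However, both insertions and a deletion could be disrupting an essential downstream gene, and 24 wild-type colonies could also just mean the mutant grows slowly.

1. Look at the two downstream genes. If they're full of hits, polarity is unlikely. The 3' hits are also encouraging if they have healthy read counts. If you used mariner, count the TA sites, as a short GC-rich gene may have very few.
2. Compare with the Christen 2011 essential genome, and check conservation and predicted structure with AlphaFold and Foldseek.
3. Repeat the deletion in frame, with and without a copy of just this gene at xylX or vanA, screening 50 to 100 sucrose-resistant, kanamycin-sensitive colonies each. Keep inducer present (0.3% xylose or 0.5 mM vanillate). Getting deletions only with the extra copy is strong evidence.
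4. Wash out the inducer and follow viability and morphology, allowing several generations for depletion. If the promoter is too leaky, try the other one.

Try M2G as well, since some genes are essential only on PYE. If it's conserved and depletion gives a clear division, shape or envelope defect, you have a project.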